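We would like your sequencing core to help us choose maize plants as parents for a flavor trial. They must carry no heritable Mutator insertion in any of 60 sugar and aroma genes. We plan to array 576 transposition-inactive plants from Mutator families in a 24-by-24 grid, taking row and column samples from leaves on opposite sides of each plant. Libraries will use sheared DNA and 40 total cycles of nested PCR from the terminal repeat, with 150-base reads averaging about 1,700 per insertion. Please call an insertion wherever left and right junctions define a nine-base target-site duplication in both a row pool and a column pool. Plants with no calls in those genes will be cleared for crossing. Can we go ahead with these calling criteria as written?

Your criteria should give convincing positive calls, but you will be choosing parents on the absence of a call, so what matters is how a real insertion could be missed.

Somatic insertions are not much of a concern. The plants are transposition-inactive, and sampling opposite leaves helps reject sectors, while an inherited insertion should be in both samples. Pooling is also reasonable, since a heterozygous insertion represents one of 24 × 2 = 48 copies of its locus in a pool. Shearing avoids dependence on restriction sites, and an average of 1,700 reads is ample for junctions that amplify normally.

That average, however, describes only the insertions you recover. Your rule requires four successful observations, both junctions in both pools, and assumes that every insertion has two readable ends with an intact nine-base duplication. Mutator elements vary in their terminal repeats and can be truncated or have adjacent deletions. One flank may also be repetitive or GC-rich, and 40 cycles of nested PCR can greatly magnify a difference between ends. Inactivity now does not undo rearrangements inherited from active ancestors.

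These failures would recur in both row and column, so neither depth nor the grid would rescue them. A plant could show hundreds of reads from one junction in a sugar gene, receive no call, and be cleared. I don't know how frequent this is in your families, but wrongly holding back a plant costs little compared with crossing a carrier.

I would therefore not use the criteria as written for clearance. Keep them for confirmed insertions, but within the 60 genes, hold any plant implicated by even one uniquely mapped junction above background, without requiring the duplication. If the signal appears on only one axis, hold that whole row or column. Release held plants that you want as parents only after individual testing with gene-specific and terminal-repeat primers in both orientations.

I expect most insertions to meet your original rule and a minority to appear one-sided, and I am fairly confident the change is worthwhile. Cleared plants should still be described as having no detected insertion, since elements that neither end's primer recognizes remain invisible.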